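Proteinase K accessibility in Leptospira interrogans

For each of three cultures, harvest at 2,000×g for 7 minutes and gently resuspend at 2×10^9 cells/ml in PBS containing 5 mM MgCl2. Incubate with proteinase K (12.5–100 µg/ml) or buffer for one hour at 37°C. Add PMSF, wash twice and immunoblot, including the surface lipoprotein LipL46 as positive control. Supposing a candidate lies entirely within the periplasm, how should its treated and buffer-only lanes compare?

I'm picturing a protein behind an outer membrane that proteinase K, at about 29 kDa, cannot cross through porins. The question is whether any step opens that barrier, since the leptospiral outer membrane is fairly fragile.

Pelleting and pipetting could tear it, but 2,000×g for seven minutes with gentle resuspension is mild. PBS is roughly isotonic, magnesium helps to stabilise the lipopolysaccharide layer, and there is no detergent or EDTA. An hour at 37°C is tolerable, and the protease trims exposed proteins without dissolving lipid. A few cells will be damaged, but if roughly 5–10% leaked, I would lose only that share of the band, which is barely visible on a blot. A convincing false positive would require a large fraction to be breached, and I don't expect that here.

Then I consider the stop. Proteinase K remains active in SDS, so carried-over enzyme could attack internal proteins when the cells are lysed. PMSF decays in water, but fresh reagent inactivates the enzyme covalently, and two washes remove most of what remains. Its alcohol solvent could disturb membranes at high concentration, but a usual addition of about 1% is minor and arrives as digestion ends. The washes and tube walls may cost some cells, although those losses should be similar in treated and buffer-only samples.

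I therefore expect a wholly periplasmic candidate to give a band of the same size and essentially the same intensity in the buffer-only and treated lanes, across 12.5–100 µg/ml, while LipL46 declines with increasing protease. Reprobing for a periplasmic protein such as FlaA1 would document that the membranes stayed intact. An unchanged band would fit a periplasmic location, although it would not prove one for an unknown protein, because some surface proteins resist cleavage.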